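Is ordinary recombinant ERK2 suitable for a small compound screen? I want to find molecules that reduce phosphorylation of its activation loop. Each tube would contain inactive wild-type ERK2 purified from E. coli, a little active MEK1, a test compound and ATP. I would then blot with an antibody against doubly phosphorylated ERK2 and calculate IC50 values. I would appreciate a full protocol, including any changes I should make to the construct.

Your construct is fine. Purified wild type can be the wrong material when the reaction of interest is a kinase phosphorylating itself during folding. Ser97 of DYRK1A is such a case, since the mature protein gains essentially no phosphate there with ATP, and a cold-expressed Y319E mutant is used instead. Your tubes contain MEK1, a separate enzyme that phosphorylates folded ERK2. The assay therefore has no need to capture a folding event, and wild type is the proper substrate.

1. Blot some untreated ERK2 to establish the starting signal, and find a loading range over which the antibody responds linearly.
2. Prepare the proteins in a standard kinase buffer containing magnesium and a reducing agent. Keep ERK2 in large excess over MEK1.
3. Run a time course at a few MEK1 concentrations. Choose conditions that give a clear signal which is still rising steadily, because a reaction run to completion understates inhibition.
4. Make serial dilutions of the compounds, keeping DMSO at 1% in every tube. Include vehicle, no-ATP and no-MEK1 controls, along with a known MEK inhibitor.
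5. Pre-incubate the proteins with compound for 30 minutes. Start with 100 µM ATP, and keep the temperature and reaction time the same throughout.
6. Stop with SDS sample buffer and heat. Blot for doubly phosphorylated and total ERK2, and divide the first signal by the second.
7. Calculate remaining activity as (compound − no ATP)/(vehicle − no ATP). Fit a four-parameter logistic curve against log concentration, and repeat on separate days.

Report the ATP concentration with each IC50, since it affects the apparent potency of ATP-competitive compounds. A hit could act by binding either protein, which you can resolve afterward with binding assays. Run the screen with the wild-type ERK2 you already have.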